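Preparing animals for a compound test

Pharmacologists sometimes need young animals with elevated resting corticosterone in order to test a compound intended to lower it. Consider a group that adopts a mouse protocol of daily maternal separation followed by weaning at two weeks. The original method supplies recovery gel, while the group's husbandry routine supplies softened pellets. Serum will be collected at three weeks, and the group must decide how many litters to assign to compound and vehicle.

First establish that there will be an elevation to treat. Softened complete chow can leave weight and corticosterone near control values. Low-protein, vitamin-free gel alone tends to lower weight and raise the hormone, plausibly through malnutrition. No fixed discount converts one diet's effect into the other's.

Because the evidence is narrow, compare normally reared pups with untreated separated pups on each diet, using several litters apiece and humane growth limits. Size the compound test from the chosen diet's results. If only gel produces an elevation, describe the compound as tested against combined separation and nutritional stress.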